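Two changed bases in a bacterial small RNA can break its pairing at two separate places on a messenger. If repression needs both, repairing only the predicted site rescues nothing, and a real interaction gets dismissed. The mutation does more than its designer had in mind.

My other reading concerned a DNA-copying enzyme. Cutting out a flexible loop at the published boundaries also takes a hinge residue that touches DNA. Activity collapses and the loop looks essential, yet returning that one residue restores it. In both cases, I notice, a single edit causes two losses and is read as causing one.

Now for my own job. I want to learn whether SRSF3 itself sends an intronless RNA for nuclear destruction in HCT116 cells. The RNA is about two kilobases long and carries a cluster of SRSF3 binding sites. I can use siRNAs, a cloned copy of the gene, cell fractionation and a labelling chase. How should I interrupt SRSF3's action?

Whatever I take away, I must ask what else depends on it. With siRNA, recognition of my RNA would be the loop, and the decay machinery could be the hinge. In HeLa, knocking down SRSF3 also lowers the exosome adaptor NEXT, so even a bound RNA may survive for want of machinery. I would then overrate direct targeting, unlike the small RNA case, where the truth gets underrated. Nor can I count on a single add-back, since supplying the subunit MTR4 doesn't restore its partners RBM7 and ZCCHC8.

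I don't know that this happens in HCT116. Any knockdown will therefore get a blot for SRSF3 and all three subunits, read against diluted control lysate. If they drop, I'll write "promotes turnover, directly or indirectly". My main test should leave NEXT alone: I'll mutate the binding cluster and measure decay in undepleted cells, sampling both nucleus and cytoplasm because SRSF3 also supports export.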